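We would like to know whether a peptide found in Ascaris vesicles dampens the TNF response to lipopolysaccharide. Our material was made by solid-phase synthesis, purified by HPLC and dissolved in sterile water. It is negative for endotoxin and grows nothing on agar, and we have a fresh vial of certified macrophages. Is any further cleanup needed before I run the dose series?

You can go ahead. Hidden mycoplasma is a concern when material is harvested from cultured gut worms, because it can accompany their vesicles while escaping both of your checks. Those cultures need ciprofloxacin and daily specific testing. Your peptide was made chemically and never touched a worm, so that route does not exist.

Run the doses with and without lipopolysaccharide, include matched vehicle wells, and measure viability alongside TNF. A reproducible, dose-dependent fall in TNF from healthy cells can be read as suppression in the usual way.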